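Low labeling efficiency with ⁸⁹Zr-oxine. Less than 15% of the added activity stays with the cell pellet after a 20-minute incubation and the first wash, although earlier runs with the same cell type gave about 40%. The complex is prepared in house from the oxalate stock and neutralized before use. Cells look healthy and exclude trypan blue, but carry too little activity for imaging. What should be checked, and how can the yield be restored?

My best bet is that the ⁸⁹Zr-oxine is forming poorly, since neutralizing oxalate stock is easy to get slightly wrong. Before using more cells, shake an aliquot with chloroform and buffer and count both phases. Good preparations put about 90% in the chloroform. Alternatively, run iTLC in ethyl acetate, where the complex migrates and free zirconium stays at the origin.

- If conversion is low, check the final pH and aim for 7 to 7.5 with HEPES. Use fresh oxine, and have it present during neutralization to limit hydrolysis.
- If the pH is right, suspect excess oxalate, especially if you now use more of an older stock to get the same activity. Use fresher stock or extract the complex into chloroform, dry it, and redissolve in a little DMSO.
- If the complex is good, look for serum or albumin carryover, which competes with uptake. Wash twice and label in protein-free PBS.
- If the buffer is clean, recount the cells, because dilute suspensions label poorly. Match your successful runs, or try 10 million in 0.2 to 0.5 mL for 20 to 30 minutes, keeping DMSO below 2%.

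Count the empty preparation vial and tips too, because the complex sticks to plastic. If conversion stays erratic, convert the stock to chloride on a QMA cartridge. Adding more activity is a poor substitute, as it also increases oxine exposure.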